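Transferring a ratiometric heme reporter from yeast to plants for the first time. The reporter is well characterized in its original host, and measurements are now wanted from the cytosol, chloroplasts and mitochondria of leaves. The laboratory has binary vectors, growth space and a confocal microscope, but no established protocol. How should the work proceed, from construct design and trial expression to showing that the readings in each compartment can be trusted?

Get the cytosol working first, then add the organelles.

1. Build codon-optimized, UBQ10-driven versions: untargeted, with an RbcS transit peptide, and with an ATP synthase beta presequence. Give each a nonbinding control and, ideally, two affinities.
2. Agroinfiltrate Nicotiana benthamiana at OD600 0.2 and image after two to three days.
3. Confirm targeting with markers, and intact, processed protein by immunoblot.
4. Scan sequentially, using untransformed and single-fluorophore controls to correct for chlorophyll and bleed-through.
5. In about six plants, lower heme with 125 to 500 µM gabaculine or 0.5 mM succinylacetone and raise it with 1 mM 5-aminolevulinate for 24 hours, keeping all treatments dark to avoid phototoxicity. Bathing discs in hemin may do nothing, probably because uptake is poor. This varies between labs, so check for a cytosolic response before relying on it.

Trust a compartment when its ratio moves both ways, independently of expression, while its nonbinder stays flat. If it moves only one way, try another affinity. Report relative changes, because yeast calibrations may not transfer.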